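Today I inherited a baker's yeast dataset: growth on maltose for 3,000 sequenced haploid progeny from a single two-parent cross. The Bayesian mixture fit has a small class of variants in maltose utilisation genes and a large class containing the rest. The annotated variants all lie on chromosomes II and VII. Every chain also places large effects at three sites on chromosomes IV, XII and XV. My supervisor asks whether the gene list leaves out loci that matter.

The main job is to sum inclusion probabilities across a short window at each of the three sites, starting with 50 kb. Neighbouring variants share the signal, so any one of them can look unconvincing even where the region is well supported.

Is there a reason to doubt that these effects belong outside the list? BayesRC can put effects in the large class when the true causes are all annotated. That happens mainly when effects are small and outside variants are in linkage disequilibrium with the causal ones, allowing them to stand in. Interpreting such counts would require simulated phenotypes on these genotypes.

Here, though, the effects are large and sit on chromosomes that carry no annotated variants. Chromosomes assort independently in a single cross, so markers on IV, XII and XV are not proxies for genes on II and VII.

I'll therefore take the ordinary reading and skip the simulation. Each well-supported window goes into my report as a locus the list missed, with its effect estimate and the genes it spans.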